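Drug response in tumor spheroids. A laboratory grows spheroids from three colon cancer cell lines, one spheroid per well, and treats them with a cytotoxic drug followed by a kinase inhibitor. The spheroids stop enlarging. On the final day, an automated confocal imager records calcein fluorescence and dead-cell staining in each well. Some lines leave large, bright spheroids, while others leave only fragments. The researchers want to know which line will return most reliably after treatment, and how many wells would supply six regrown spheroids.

Images like these arise because calcein accumulates in cells with active esterases and intact membranes, and neither property requires division. Permanently arrested cells can glow for weeks, whereas a barely visible fragment may contain enough competent cells to rebuild a spheroid. The brightest line can therefore be the least likely to return. Recovery has to be measured directly.

1. Run a pilot with independently treated wells for every line, dose and schedule. Include untreated wells and wells given only the first drug. Do not assume that simultaneous and sequential dosing give the same recovery because their images match.

2. Record absolute live-cell counts at washout, using sister wells for staining. Percentages of each line's own control conceal differences in baseline survival.

3. Wash the remaining wells without losing fragments, and feed them with drug-free medium. Retain those that look empty.

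4. Fix a deadline and inspect weekly for sustained growth. Confirm that controls regrow and that positive wells keep multiplying after passage.

5. For each condition, calculate p as wells regrown divided by wells followed, and attach a binomial interval. Rank the lines by p.

6. Choose the smallest number of wells n for which P[Binomial(n, p) ≥ 6] meets the required confidence. Starting 6/p wells succeeds only a little more than half the time. If p is 0.25, use 35 wells for 90% confidence or 40 for 95%. If p is 0.9, eight are enough. Repeat the calculation with a lower p to see the risk from an optimistic pilot.

7. Keep negative wells beyond the deadline to detect late recovery. Describe them as showing no regrowth by that day, since this does not prove that every cell is dead.

The size of the disagreement depends on the cells and drugs, and some treatments show none. Rates from other systems cannot replace the pilot, which will show whether imaging predicts recovery here.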